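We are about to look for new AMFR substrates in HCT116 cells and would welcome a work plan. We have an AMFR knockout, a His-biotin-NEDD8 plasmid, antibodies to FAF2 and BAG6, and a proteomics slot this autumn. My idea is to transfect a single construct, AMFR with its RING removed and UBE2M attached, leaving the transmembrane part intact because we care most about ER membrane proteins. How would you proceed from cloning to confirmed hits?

Add two short constructs before you start. The fusion you describe is expressed in transfected cells, but it labels poorly and gives no detectable modification of FAF2. Fusions carrying just the cytosolic CUE domain, or CUE with the G2BR region, give more labeling and do modify FAF2, even though FAF2 is membrane-anchored. Your interest in membrane proteins is thus no reason to omit them. Misfolding or poor orientation of the long fusion could explain the difference, but the cause hasn't been determined.

1. Clone the CUE, CUE+G2BR and RING-deleted fusions together. Keep the long one in the comparison, as the ranking rests on one benchmark substrate and isn't established for proteins recognized inside the bilayer.

2. Transfect each into the knockout with your NEDD8 plasmid. Run unfused AMFR as the reference, and add unfused UBE2M and a binding-defective fusion to expose labeling that occurs without binding.

3. Blot for the fusion protein, all NEDD8 conjugates and modified FAF2. You want both a higher conjugate signal and FAF2 modification. A heavier smear alone may be background, or may come from a fragment unable to bind that substrate.

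4. Scale up two passing constructs if you have them. Purify over nickel, then streptavidin, and submit the samples.

5. Search the results for FAF2 and BAG6. Set AMFR aside, as those peptides are probably from the fusion. List size won't tell you which construct is more specific, particularly since CUE might capture ubiquitinated proteins at large.

6. Confirm new hits by endogenous co-immunoprecipitation in parental HCT116 cells and by purified-protein binding, for which AMFR without its membrane region works. Then run denaturing ubiquitination assays with and without overexpressed AMFR.

Use the autumn slot for whichever fusions pass step 3. If all fail, move the booking and redesign.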